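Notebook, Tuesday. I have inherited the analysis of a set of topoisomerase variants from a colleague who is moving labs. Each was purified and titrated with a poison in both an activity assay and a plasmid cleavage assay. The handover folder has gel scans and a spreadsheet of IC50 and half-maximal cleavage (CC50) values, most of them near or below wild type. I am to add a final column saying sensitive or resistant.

What would "sensitive" commit me to? I would be claiming that the drug still makes the enzyme break plenty of DNA. Neither column tells me that. IC50 concerns catalysis, and CC50 is halfway to whatever maximum that variant manages, even a negligible one. For now, the normal-looking rows get "potency retained, classification undetermined".

So I need the scans. I will check that enzyme and DNA were matched, that the titrations saturated, and that each preparation worked without drug, since a weak preparation could mimic resistance. Then I will measure the induced nicked or linear band as a percentage of input, leaving the curves unscaled.

My fit will be cleavage = baseline + A × c^h/(CC50^h + c^h), with c for concentration and h for Hill slope. Each variant gets its own baseline, or background breakage could pass for a drug response.

The missing column is A(variant)/A(wild type), with replicate errors. Preserved A and potency earn "sensitive". A collapsed A, however low the CC50, or a markedly raised CC50 supports "resistant". Lacking a validated cutoff, I will mark smaller losses "partial" and suggest checking them in matched cells.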